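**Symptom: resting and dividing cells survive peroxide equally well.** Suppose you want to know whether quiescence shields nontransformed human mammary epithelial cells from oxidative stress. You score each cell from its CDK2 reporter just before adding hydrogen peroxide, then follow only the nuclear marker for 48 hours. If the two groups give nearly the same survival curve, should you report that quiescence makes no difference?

**Diagnosis.** That result cannot exclude protection. Oxidative stress quickly pushes cycling cells of this kind into quiescence, so your dividing group is a mixture. Its converts may gain protection and raise its survival.

**Remedy.**

1. Record DHB-mVenus and H2B at 12-minute intervals, from 16–24 hours before peroxide until the end. Measure the reporter's cytoplasmic/nuclear ratio.
2. Split lineages into already quiescent, converting and persistently cycling. Converters fall below 0.6 without mitosis, or have daughters remaining at or below 0.5 from 3 hours after anaphase.
3. Draw Kaplan–Meier curves, ending each lineage when its last cell condenses H2B without dividing. Persistent cyclers survive worst.
4. Reclassify lineages alive at a set time and count subsequent deaths only, because early deaths default to the persistent class. Withhold credit from conversion if its advantage vanishes.
5. Compare p21 knockouts with wild type under peroxide and vehicle. Stressed knockouts survive substantially worse, which supports protection, although p21 could also act through apoptosis.

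Hold the negative report and repeat the run with both channels recorded throughout.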